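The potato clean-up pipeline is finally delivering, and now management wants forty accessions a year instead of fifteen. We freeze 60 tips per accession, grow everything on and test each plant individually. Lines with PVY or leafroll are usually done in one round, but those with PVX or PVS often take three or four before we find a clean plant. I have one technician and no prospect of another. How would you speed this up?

I'd split the pipeline by virus and heat-treat the PVX and PVS lines before their first freeze, since repeat rounds are eating your capacity. Both viruses reach close to the meristem, where cells survive freezing.

- Give those cultures about four weeks at 36°C days and 32°C nights, then excise immediately. Pilot a few accessions for tolerance. For PVS and other stubborn lines, use four weeks on 100 mg/L ribavirin, with or instead of heat.
- Drop to 25–30 tips for PVY and leafroll lines that regrow well.
- Screen in vitro by ELISA, discard positives and grow on only three to five negatives. Confirm those by RT-PCR after about three months in the glasshouse.
- Pool samples only where you expect mostly negatives.

Start two accessions fortnightly, keeping backup cultures out of the heat. If a PVS line tolerates neither pretreatment, lengthening PVS2 until only 3–5% of frozen tips regrow may kill the remaining infected cells, but pilot it first, as it's uncertain and takes about 200 tips.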